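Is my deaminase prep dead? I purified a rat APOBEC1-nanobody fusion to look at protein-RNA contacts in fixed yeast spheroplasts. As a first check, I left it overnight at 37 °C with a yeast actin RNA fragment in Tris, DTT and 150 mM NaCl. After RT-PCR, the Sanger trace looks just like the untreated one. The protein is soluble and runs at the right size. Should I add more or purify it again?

Adding enzyme is the usual response, but it is unlikely to overcome your buffer. Even 75 mM NaCl, or cooling to 25 °C, can erase the Sanger signal. Repeat for 16 hours at 37 °C with about 20 mM total NaCl, counting what the protein stock contributes. Expect only around a quarter conversion at good sites. Labs disagree on this sensitivity, so compare 20, 50, 75 and 150 mM yourself. For spheroplasts, bind and wash in ice-cold PBS to pause editing, rinse twice in cold low-salt buffer, then warm in it overnight.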